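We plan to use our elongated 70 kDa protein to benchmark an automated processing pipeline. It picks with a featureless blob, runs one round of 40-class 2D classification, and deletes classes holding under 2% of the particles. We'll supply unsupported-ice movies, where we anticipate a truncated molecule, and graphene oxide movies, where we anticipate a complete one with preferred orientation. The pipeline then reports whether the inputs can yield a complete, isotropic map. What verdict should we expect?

Template bias would be most people's first concern, but a featureless blob imposes neither the short nor the long structure.

Look instead at the cutoff, which treats abundance as a measure of worth. A minority that is itself split into several kinds will fall below such a threshold piece by piece, or be lumped with larger groups, even when its total is substantial.

Imagine that a fifth of your unsupported particles are intact and spread over fifteen views. The average view then holds little more than 1%, too little to survive even if it wins its own class. I would expect a report that one input is incomplete, the other is anisotropic, and new data are needed. That could be a false negative, because the deleted particles may have just the orientations that graphene oxide lacks.

Build a reference answer by hand before scoring the software. Disable deletion and keep the full unsupported stack. Set aside the big classes of partial molecules, then give the remainder more classes in successive 2D runs, stopping when no additional complete views turn up. Accept any class with secondary structure and the vulnerable region, as identified from graphene oxide. Adding a 3D classification stage is no dependable shortcut, since the little evidence available has it separating the forms less well.

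If the two intact sets cover complementary angles, merge them and use the directional resolution of that map as your benchmark. If reclassification supplies no missing views, the right recommendation is an exploratory 30–35° collection, with a warning that tilting reduces signal and helps only in some cases.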